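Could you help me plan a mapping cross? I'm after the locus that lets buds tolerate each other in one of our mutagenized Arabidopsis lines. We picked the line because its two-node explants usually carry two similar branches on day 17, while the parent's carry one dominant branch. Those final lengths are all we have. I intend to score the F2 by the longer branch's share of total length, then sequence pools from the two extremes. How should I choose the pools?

Confirm the phenotype before pooling, or you could end up mapping early branch arrest. A dominant branch can stop and let its suppressed partner catch up, leaving equal lengths despite strong competition.

Measure both buds daily in the line and its parent, and trace top against bottom length for each explant. Diagonal traces show concurrent growth and support your interpretation. Traces that run along an axis before veering toward the diagonal show a handover. If handovers appear, score the F2 daily too, reserving the weak-competition pool for concurrent growers. Otherwise, pool by final share.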